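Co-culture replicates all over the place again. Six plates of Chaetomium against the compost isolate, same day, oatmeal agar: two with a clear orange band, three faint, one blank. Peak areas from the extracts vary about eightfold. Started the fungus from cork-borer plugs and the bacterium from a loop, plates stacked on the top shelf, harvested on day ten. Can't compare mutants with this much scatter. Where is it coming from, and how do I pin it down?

My best bet is the inoculum. Plugs differ in age and spore load, and a loop delivers an unknown number of cells, so the colonies meet at different times and in different states. The stack and the oatmeal are next. Since the bands vary by eye, extraction can't be the whole explanation.

First I'll check any photos or labels for a link with stack position or colony gap. Then I'll tighten things in this order:

1. I'll use one counted ascospore suspension, spotting 5 µl at a million per ml. If any mutants sporulate poorly, all strains get 5 mm plugs from the growing margin of equally aged plates.
2. I'll restreak the bacterium from frozen stock to check for mixed colony types, then spot 5 µl of washed culture at OD600 0.1. A template under the dish will fix the gap at 2 cm.
3. Plates will go in one randomised layer on a middle shelf, in a loosely covered box, to even out temperature, light and drying.
4. I'll pipette 25 ml per plate from one strained, continuously stirred batch of oatmeal agar, because the solids settle during pouring.
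5. I'll photograph daily and harvest a fixed time after the colonies meet or stall, choosing it from a pilot at two, four and six days. That also allows for slower mutants.
6. I'll cut a fixed strip at the interface, weigh it, and add an internal standard before extracting.

To find the source, I'll run wild type only, with old versus standardised inocula, each stacked and unstacked, six plates apiece. Extracting one homogenised sample three times and injecting one extract three times will show the analytical share.

A CV of around 20 to 30% would be workable. Mutants then get six plates each on three separate days, with wild type in every batch and analysis on log peak areas. If the scatter persists, I'll replace the live bacterium with one frozen batch of its filtrate or extract, provided that induces the band.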